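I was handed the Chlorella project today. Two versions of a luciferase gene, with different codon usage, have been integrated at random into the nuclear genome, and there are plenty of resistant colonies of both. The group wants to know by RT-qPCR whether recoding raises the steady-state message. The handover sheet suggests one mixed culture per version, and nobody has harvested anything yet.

I need to find out how many colonies actually make luciferase before I harvest. Resistance only tells me that the marker works. In Chlamydomonas, the expressing share spans less than 5% to around 80%, and is often a minority. A largely silent mixture could leave both messages near the PCR background, even with an obvious difference in light. Adding colonies would not change that proportion.

I will therefore pick 160 of each version at random, read their activity, subtract the untransformed strain and normalize to chlorophyll. Should most of both express, mixed cultures may do. Should few express, I will regrow the five strongest per version, confirm their activity and extract each separately, with DNase treatment, to see their spread.

My ΔCq is transgene minus reference, ΔΔCq is recoded minus original, and fold change is 2^(−ΔΔCq). That describes my best clones only, so the expressing share gets its own column.

I am borrowing a thinly supported warning from another alga, where experience is mixed. I will test it here by comparing mixed and selected cultures against parental and no-reverse-transcriptase controls.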